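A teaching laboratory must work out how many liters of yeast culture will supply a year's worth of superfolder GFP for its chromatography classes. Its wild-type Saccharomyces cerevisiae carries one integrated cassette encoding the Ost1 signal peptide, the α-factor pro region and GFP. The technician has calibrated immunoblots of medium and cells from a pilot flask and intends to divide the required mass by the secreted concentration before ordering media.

Scaling straight from this flask would probably overstate the volume needed, because the leader causes avoidable loss.

Let S be the secretable product per liter and L the fraction that Vps10 diverts to the vacuole. The medium contains Y = S(1 − L). If disabling Vps10 raises Y by a factor F without changing synthesis, then FY ≈ S, so L ≈ 1 − 1/F.

The pro region raises S mainly by rescuing posttranslational entry into the endoplasmic reticulum. Behind cotranslational Ost1, it speeds export without a yield benefit, and L grows. For equal S, the direct fusion outyields the hybrid by F(hybrid)/F(direct), perhaps threefold.

That factor is inferred, and labs report mixed results, so measure it. Fuse GFP directly to Ost1, keeping signal peptidase cleavage, and blot both single-copy strains. Then calculate volume as required mass divided by the better concentration of correctly sized product, allowing for purification losses.

In Pichia pastoris, L is negligible and the hybrid performs well. Before budgeting for another protein, compare yield and cleavage with Ost1, the hybrid and the complete α-factor leader.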